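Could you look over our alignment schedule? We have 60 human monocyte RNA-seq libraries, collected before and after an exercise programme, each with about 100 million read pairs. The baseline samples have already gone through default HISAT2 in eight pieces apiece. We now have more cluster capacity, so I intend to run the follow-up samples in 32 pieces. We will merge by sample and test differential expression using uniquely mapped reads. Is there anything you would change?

Keep the follow-up samples at eight pieces, and spend the spare capacity on threads or on running more samples at once. Otherwise, a processing difference will coincide exactly with your biological comparison.

HISAT2 learns junctions within each process, and their main effect seems to be giving reads further candidate locations. Finer splitting conceals some candidates, letting more ambiguous reads through your uniqueness filter. Relative to no splitting, anticipate unique counts a percent or two higher and secondary alignments lower by up to about a tenth, with an almost motionless alignment rate.

Before launching, take one typical library and align it whole, in eight pieces and in 32. For both split runs, express unique reads and secondary alignments as 100 × (merged − unsplit) / unsplit. Measure both, because four times as many pieces will probably produce less than twice the shift. Next, join unique reads on name and mate, tally those that moved, and inspect mismatch rates.

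Evidence for these magnitudes is narrow, so let that pilot set your expectations. Look into any reversal or much bigger change before proceeding.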